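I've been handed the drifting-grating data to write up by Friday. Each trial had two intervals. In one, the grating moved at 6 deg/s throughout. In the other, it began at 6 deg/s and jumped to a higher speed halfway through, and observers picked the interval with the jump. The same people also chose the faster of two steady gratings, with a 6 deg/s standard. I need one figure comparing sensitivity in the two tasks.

Can I use the whole jump as the threshold? That would mislead if the jump straddled the steady speed, because observers could then compare end speeds that differ by only half the jump. But our changing grating starts at 6 deg/s, the standard itself. The whole jump therefore equals the difference between the intervals' end speeds, and the starting speed is the right denominator.

The usual scoring holds. I'll fit accuracy against jump size and against the steady speed increment, read both thresholds at 75% correct, divide each by 6, and plot them together.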